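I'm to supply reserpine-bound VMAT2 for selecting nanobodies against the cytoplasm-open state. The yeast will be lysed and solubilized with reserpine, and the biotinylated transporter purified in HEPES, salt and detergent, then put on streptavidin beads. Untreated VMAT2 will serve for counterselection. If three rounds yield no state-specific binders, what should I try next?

My target is defined by a compound that it last meets in crude extract. A reputation for near-irreversible binding, earned in energized membranes, may not carry over to detergent. If the site is empty, both baits are probably lumen-facing, counterselection removes nearly everything, and I would wrongly blame the library.

Early reserpine can indeed be missing from purified VMAT2, though nobody knows whether it never binds or is lost. Labs' results are mixed, so I need to check my bait. Earlier elution would prove neither binding nor oligomerization, since the drug can promote capture of yeast cytochrome c oxidase.

Before changing libraries, then, I'll give the purified protein 100 µM reserpine, in molar excess, for two hours on ice. It can bind without a proton gradient. Since that evidence comes from the host complex, I'll identify what my fraction contains by mass spectrometry, and compare cryo-EM pocket density with and without the late dose before selecting again.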